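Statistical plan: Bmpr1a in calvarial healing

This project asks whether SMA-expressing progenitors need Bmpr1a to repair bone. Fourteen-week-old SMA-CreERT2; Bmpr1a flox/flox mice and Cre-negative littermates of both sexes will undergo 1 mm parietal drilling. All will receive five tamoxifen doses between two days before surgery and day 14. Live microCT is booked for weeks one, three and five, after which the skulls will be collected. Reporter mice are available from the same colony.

Measure new bone separately at the outer surface, leading edge and dural surface, and base the primary genotype test on the sites where the driver recombines. The dural surface normally supplies over half of the new bone yet largely escapes SMA-CreERT2. A pooled scan adds both this bone and the original skull to the denominator, so a 50% local deficit can appear as well under 10%.

Injured reporters will receive all five doses to define the targeted sites before unblinding. We anticipate outer and edge labeling.

Week-five skulls will be decalcified with both faces preserved, sectioned sagittally at the defect center and stained with H&E. Tracing will cover a constant 0.5 mm flank, widened if pilot slides warrant it. Cement lines, staining and collagen direction will mark the boundary with old bone.

The mouse is the unit of analysis. Its mean area at each site will be modeled on genotype and sex. Summed new bone and serial microCT are secondary endpoints.

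Deficits matching the reporter pattern will support a local requirement. A normal dural result will leave that tissue's requirement unresolved. Because the expected shares rest on limited evidence, we will verify them in our controls.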